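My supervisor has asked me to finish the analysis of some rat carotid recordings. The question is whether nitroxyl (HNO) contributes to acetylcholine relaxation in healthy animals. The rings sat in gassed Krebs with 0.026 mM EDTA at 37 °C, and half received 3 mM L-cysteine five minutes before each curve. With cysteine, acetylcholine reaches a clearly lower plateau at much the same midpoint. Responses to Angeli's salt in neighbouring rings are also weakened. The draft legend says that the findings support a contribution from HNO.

Is there any reason to distrust this comparison? I would worry about unchanged curves in chelator-free buffer, where cysteine can leave even an authentic HNO donor uninhibited. These rings had EDTA throughout, and cysteine plainly worked against Angeli's salt. That problem does not arise, so I can use the recordings as they are.

I will fit the full curves for each rat and take ΔpEC50 as the control value minus the value with cysteine. The fold shift is 10^ΔpEC50. I will also calculate the fall in maximal relaxation, then report both differences with confidence intervals for both agonists.

The steady acetylcholine midpoint does not trouble me. A reduced maximum is inhibition in its own right, and carotid arteries can respond this way.

Since cysteine inhibits both acetylcholine and the reference donor, the legend is sound. I will keep the word "support", because cysteine can also inhibit other relaxants, including sulfide donors, and cannot prove the mediator's identity. I just need to add the buffer recipe and finish the figure.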